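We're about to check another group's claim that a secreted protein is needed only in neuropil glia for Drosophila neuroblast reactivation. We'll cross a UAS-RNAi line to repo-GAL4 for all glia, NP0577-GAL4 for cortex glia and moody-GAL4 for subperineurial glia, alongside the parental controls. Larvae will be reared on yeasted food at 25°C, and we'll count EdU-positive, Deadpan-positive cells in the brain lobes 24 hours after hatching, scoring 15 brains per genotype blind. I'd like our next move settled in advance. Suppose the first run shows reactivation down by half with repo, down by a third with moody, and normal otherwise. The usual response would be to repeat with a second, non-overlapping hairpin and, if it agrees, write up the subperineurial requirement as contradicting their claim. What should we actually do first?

A second hairpin would address off-target knockdown, which is a real possibility, but it would be expressed in exactly the same cells as the first. Agreement would implicate the gene while leaving the disputed point, the cell type, resting entirely on moody-GAL4.

Several other explanations are less pressing. Parental controls and blind scoring cover the main background and counting effects. A weaker phenotype with moody than with repo could reflect driver strength or an additional source, and fifteen brains may not distinguish a third from a half anyway. The normal cortex result could reflect weak knockdown, but that would not rescue a claim of exclusively neuropil function. Secretion does not undermine the design either, because RNAi acts in the producing cell.

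Driver specificity is harder to dismiss. Glial subtype labels rest largely on expression in particular stages and regions, often older larvae or adults. This experiment depends on expression in the embryo and first larval day, and knockdown can outlast the GAL4 that initiated it. Nothing in the design shows that moody-GAL4 spares neuropil glia during that period. If it is active in some of them, a partial moody effect, a stronger repo effect and a normal cortex result are just what the other group's claim predicts. Such expression is only a risk, but both hairpins would share it, and checking takes little more than a cross.

The first move should be to cross moody-GAL4 to a reporter of current and past expression, such as G-TRACE, and examine brain lobes at hatching and 24 hours under the same rearing conditions, identifying neuropil glia by Repo staining and position. If they are unlabelled, the second hairpin becomes the right next step. If they are labelled, a cleaner driver is needed. Confidence in this order is high, whichever group proves correct.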